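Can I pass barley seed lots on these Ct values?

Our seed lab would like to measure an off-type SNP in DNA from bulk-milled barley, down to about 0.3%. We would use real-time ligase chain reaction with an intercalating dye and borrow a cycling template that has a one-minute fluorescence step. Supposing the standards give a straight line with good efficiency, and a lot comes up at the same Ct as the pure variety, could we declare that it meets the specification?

Best answer: You could end up passing a contaminated lot. Matching the pure variety only means that any off-type signal is buried in background, and that background might correspond to more than 0.3%.

Your one-minute read is the first thing to change. In the sheep PRNP V136 version of this chemistry, merely lengthening the read from 30 to 40 seconds brings on wild-type signal earlier and costs about threefold in detection and quantification, while efficiency looks just as good. Whether barley assays behave identically is unknown, but there is little to lose, so use your cycler's shortest dependable read hold.

Next, run about 25 pure-variety samples and note their mean Ct (m) and standard deviation (s). Fit your standards with Ct = a + b × log10(frequency). Calculate 10^((m − k × s − a)/b), using 3 as k for detection and 10 for quantification, and check known genomic blends for accuracy.

If the quantification limit is under 0.3%, grade the lots against the specification. If it is higher, test smaller seed batches, in which each off-type grain makes up a larger share.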